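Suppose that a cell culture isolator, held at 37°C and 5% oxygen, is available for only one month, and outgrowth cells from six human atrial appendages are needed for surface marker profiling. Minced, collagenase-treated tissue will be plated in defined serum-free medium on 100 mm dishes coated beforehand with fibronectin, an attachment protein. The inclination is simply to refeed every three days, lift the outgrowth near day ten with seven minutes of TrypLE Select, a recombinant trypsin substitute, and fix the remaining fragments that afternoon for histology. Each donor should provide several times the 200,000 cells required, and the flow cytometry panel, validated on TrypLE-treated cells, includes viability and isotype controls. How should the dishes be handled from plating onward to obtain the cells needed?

Your yield looks comfortable, provided the fragments stay where you put them. Outgrowth needs contact with the dish, so a piece that floats off or is aspirated contributes little. But the fibronectin supplies the attachment protein that serum would otherwise provide, and the three days before the first feed give the tissue time to settle. With several times the required number expected, losing a few pieces at ordinary medium changes would not leave you short.

Those changes also discard anything unattached, mostly blood cells, dead myocytes and debris. Some loosely adherent cells may go too, but the bulk of the outgrowth crawls across the coating and stays. At harvest, a few leukocytes or tissue scraps could come along, which routine sample preparation and gating can handle, with the viability stain excluding dead cells.

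The enzyme could cost you more, since a protease can clip surface proteins and your medium has no serum to quench it. However, TrypLE is stopped adequately by dilution and washing, seven minutes is an ordinary exposure, and your panel was validated on cells treated with it. Isotype controls would not reveal a lost epitope, but that validation addresses exactly this concern.

That leaves the fragments themselves. They will still contain cells able to migrate, so fixing them gives up any later harvests. Would you need one? If a donor yields, say, 600,000 cells and half disappear during washing and staining, you still have 300,000 against a requirement of 200,000. Further rounds would supply cells you have no use for, from an older culture whose markers may have shifted, while delaying the histology. A harvest near day ten also fits easily within your month, even if the donors arrive somewhat staggered.

I am fairly confident that your plan will provide what you need. Plate on the fibronectin, refeed every three days, lift the outgrowth near day ten with seven minutes of TrypLE Select, and fix the fragments that afternoon.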